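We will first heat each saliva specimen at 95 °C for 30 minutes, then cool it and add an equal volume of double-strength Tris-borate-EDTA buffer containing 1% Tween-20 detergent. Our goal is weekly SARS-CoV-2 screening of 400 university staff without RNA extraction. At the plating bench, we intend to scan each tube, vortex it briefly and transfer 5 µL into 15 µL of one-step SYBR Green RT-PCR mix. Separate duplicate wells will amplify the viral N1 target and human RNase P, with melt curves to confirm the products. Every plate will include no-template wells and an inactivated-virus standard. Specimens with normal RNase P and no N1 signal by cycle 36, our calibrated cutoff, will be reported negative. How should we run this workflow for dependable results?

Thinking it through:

The buffer looks harmless once diluted. Double-strength TBE contains about 4 mM EDTA, and our eightfold overall dilution leaves 0.5 mM, which ties up only a modest share of the roughly 3 mM magnesium in a typical mix. Tween ends at 0.125%, which the enzymes tolerate. SYBR Green will also light up primer dimers and stray human products, but these usually melt differently from N1, so our melt curves and no-template wells give reasonable protection against false positives.

A missed infection is harder to notice. Half an hour at 95 °C leaves saliva with coagulated protein, mucus, cell debris and food particles. These settle while tubes wait, and vortexing just before transfer would lift them back into the pipette's path. Each reaction receives 2.5 µL of saliva, an eighth of its volume, with no purification. Clumps could block tips, inhibit the enzymes and carry human DNA that raises the SYBR baseline. A delay of three cycles would push a specimen from cycle 34 to 37, turning it negative.

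Would RNase P warn us? Not reliably, because the usual primers also amplify genomic DNA, which is plentiful in saliva and needs no reverse transcription. That well could look normal while viral RNA goes uncopied, and resuspended cells might even strengthen its signal. The plate standard cannot reveal inhibition in someone else's specimen either. Leaving the solids behind could lose some virus, although heat and detergent should release much of its RNA into the liquid.

We should therefore run the workflow with two precautions. First, we should mix thoroughly when adding buffer, let the debris settle, and pipette from the upper liquid without vortexing at the plating bench. Second, before reporting negatives, we should spike a varied panel of salivas with inactivated virus near the detection limit, ahead of heating, and confirm that this handling recovers it by cycle 36. We are fairly confident that resuspended debris risks hiding weak positives, though less sure how often, and results on this differ between laboratories.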